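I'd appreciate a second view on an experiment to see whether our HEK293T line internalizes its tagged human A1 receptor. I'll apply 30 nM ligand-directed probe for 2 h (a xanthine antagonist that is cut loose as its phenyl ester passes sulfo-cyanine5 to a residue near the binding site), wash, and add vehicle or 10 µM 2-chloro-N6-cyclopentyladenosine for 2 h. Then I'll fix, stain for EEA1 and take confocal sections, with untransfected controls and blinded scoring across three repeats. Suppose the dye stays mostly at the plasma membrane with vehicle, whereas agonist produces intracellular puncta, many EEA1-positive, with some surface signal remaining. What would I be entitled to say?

The detail that matters is that the xanthine leaves when the dye is transferred. It can then wash out, so the labelled receptor carries no tethered antagonist. The sulfo-cyanine5 does remain near the pocket, and could conceivably hinder the agonist's entry. That would reduce internalization, though, and so would mainly complicate a negative result. Here the receptors you can see are the labelled ones, and they move when agonist is added. Also, 10 µM is roughly a hundred to several thousand times this agonist's dissociation constant, depending on receptor state, so a moderate loss of affinity would leave occupancy high. Obstruction by the dye does not threaten your reading.

The sulfonated dye crosses membranes poorly, so you are following receptors labelled at the surface. The vehicle group accounts for constitutive uptake over the same two hours, and blank untransfected cells would tie the signal to A1. Residual surface staining is expected because A1 internalizes rather slowly and incompletely, and some puncta should lack EEA1 as cargo moves beyond early endosomes.

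With consistent blinded scores across your three repeats, you can say that the tagged human A1 receptor in your HEK293T line undergoes agonist-induced internalization, with part of the surface pool reaching EEA1-positive early endosomes within two hours.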